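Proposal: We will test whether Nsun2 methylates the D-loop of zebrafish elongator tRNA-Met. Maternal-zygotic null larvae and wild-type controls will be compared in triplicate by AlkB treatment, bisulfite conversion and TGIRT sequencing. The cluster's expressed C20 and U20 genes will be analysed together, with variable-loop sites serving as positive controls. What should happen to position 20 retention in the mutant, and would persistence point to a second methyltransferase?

Review: Maternally supplied enzyme would ordinarily cloud this experiment, but maternal-zygotic nulls remove that doubt. My concern is that the readout combines molecules that can carry the mark with molecules that cannot, and attributes all signal to the first kind.

When the second kind can produce the same reading by an unrelated process, deleting the suspected cause leaves that signal standing. The remainder then invites a search for another cause that may not exist.

Here, U20 probably carries acp3U, an AlkB-resistant modification that often yields C in TGIRT reads. I would expect retention at position 20 in both genotypes, even as Nsun2-dependent variable-loop sites disappear. The authors could end up hunting an enzyme for an unmethylated site.

The proposal should state that U20 members can create retention, so persistence implies neither another methyltransferase nor a modified cytosine. Please add untreated and AlkB-only libraries for each genotype. Assign reads using differences other than position 20, and measure the U20 share and its rate of reading as C without bisulfite. Their product is the expected background, and dividing by the C20 share would only enlarge it. Pursue an enzyme only if retention clearly exceeds that background or remains in independently assigned C20 reads.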